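Feeding nematodes a fluorescent fatty acid is meant to reveal their fat stores. In ordinary late larvae, the brightest spots are gut granules, so you exclude them. But in newly dormant daf-2 larvae they are mostly real fat droplets, possibly because these animals hoard fat. One signal can belong to different objects in different circumstances.

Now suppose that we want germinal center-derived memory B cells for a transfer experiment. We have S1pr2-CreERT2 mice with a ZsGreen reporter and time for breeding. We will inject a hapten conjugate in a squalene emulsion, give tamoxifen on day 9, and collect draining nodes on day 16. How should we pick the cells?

Green, like brightness in the worm, is a lone identifier, and selecting on it collects whatever else shares it. With protein in alum, that can include activated cells that become memory outside germinal centers, about half of labeled memory, even when tamoxifen comes later. We might attribute their recall behavior to germinal center experience. Laboratories disagree, and for our formulation this remains something to check.

We need independent evidence of history. Switching is a costly criterion, since many authentic cells remain unswitched. Antigen bait can enrich the contaminants, although haptens may behave differently. So breed in Vav-tTA and tetO-H2B-mCherry, and give doxycycline from day 6 to day 12 to let division dilute the red protein. Among green CD38⁺ GL7⁻ B cells, take the mCherry-low ones, using that mouse's germinal center cells as your guide. Before transferring, verify that this fraction is more mutated than the bright one.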